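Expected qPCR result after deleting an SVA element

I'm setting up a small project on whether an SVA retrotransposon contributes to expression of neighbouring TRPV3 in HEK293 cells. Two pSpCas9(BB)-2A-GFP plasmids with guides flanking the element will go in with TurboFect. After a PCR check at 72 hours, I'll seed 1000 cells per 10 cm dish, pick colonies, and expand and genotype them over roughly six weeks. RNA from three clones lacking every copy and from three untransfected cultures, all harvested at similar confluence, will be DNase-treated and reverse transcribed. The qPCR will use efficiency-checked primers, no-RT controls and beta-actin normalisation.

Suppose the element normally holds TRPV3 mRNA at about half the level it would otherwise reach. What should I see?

Your edited clones will have been through TurboFect and Cas9 expression, while your controls will not, so it is worth asking whether the treatment itself could shift TRPV3. To do that, its effect would have to last until harvest. Transfection stress fades within days, as does the response to DNA cutting once the breaks are repaired. The plasmids are diluted as the cells divide, and six weeks allows roughly 30 to 40 doublings. An occasional clone might integrate plasmid, but that is unlikely to push TRPV3 the same way in three independent clones. With this much recovery time, the transfection should not change your result.

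You should see about twice as much TRPV3 mRNA in the deletion clones as in the untransfected cultures. The element was holding expression at half its unrepressed level, and removing every copy releases that restraint on all alleles.

With primer efficiencies near 100%, TRPV3 should cross threshold about one cycle earlier in the clones for the same cDNA input, while beta-actin stays about the same. That gives a ΔΔCt of about −1 and a relative expression of about 2. For example, a ΔCt of 14 in the controls would become about 13 in the clones. The no-RT wells should be blank or come up many cycles later. Individual clones will scatter around the mean, so plot all three, and expect them to centre on a twofold increase.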